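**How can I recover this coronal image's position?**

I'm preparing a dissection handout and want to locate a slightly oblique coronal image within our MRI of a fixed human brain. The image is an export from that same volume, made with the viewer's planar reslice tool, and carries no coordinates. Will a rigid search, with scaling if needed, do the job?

**Best answer:** Yes. Extra deformation becomes necessary when you match photographs of hand-cut fixed brain slabs to an earlier scan. Those faces generally correspond to curved surfaces, so depth and in-plane displacements must be optimized together.

Your image comes from a planar reslice of the very same volume. It is flat by construction, and allowing it to bend gains nothing.

Set an approximate pose, optimize translation and rotation, and use an affine fit if the export changed the scale. Confirm that the gray-white boundaries coincide, then use those coordinates.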